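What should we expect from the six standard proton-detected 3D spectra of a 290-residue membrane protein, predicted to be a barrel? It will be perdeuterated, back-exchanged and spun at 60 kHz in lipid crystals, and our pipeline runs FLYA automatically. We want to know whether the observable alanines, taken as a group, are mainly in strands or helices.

A long sequence brings many nearly identical signals, and ordering items by matching them becomes unreliable when several fit each place. For a protein like yours, FLYA may assign only a quarter of the residues from those spectra, probably because overlapping amides obscure which carbon shifts go together.

That costs you something only if the answer requires sequence positions, however, and yours concerns alanines as a group. Their CB signals lie upfield of other residues' CB signals, so you can recognise them without finding a neighbour or pairing them with a CA.

Record the six as planned and read the alanine region of (H)(CA)CB(CA)NH directly, with the usual referencing and deuterium isotope corrections. If the barrel prediction holds, expect most peaks around 21 to 23 ppm. Helical alanines would cluster nearer 18 ppm.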